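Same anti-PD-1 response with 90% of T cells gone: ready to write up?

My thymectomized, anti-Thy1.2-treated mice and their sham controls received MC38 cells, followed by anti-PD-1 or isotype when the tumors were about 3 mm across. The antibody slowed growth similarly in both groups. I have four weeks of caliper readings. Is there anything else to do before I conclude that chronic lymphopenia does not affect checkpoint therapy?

Most people would match starting volumes and reanalyze, but that won't help, because residual T cells can handle tumors this small.

Try antibody versus isotype in both hosts at several sizes, including 100–200 mm³, which responds in some labs only. If even shams fail there, pretreat all arms at 100–150 mm³ with local radiation (12 Gy) and cisplatin (4 mg/kg), starting antibody two days later. This can reveal a benefit that severely depleted mice lack. It isn't well replicated, so confirm that your shams benefit, then test host × treatment × time on log volume.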